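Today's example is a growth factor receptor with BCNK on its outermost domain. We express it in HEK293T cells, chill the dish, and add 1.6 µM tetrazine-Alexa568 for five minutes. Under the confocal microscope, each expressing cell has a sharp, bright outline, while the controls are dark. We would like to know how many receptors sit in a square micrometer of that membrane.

Count against an independent reference, such as eGFP fused inside the cell. Divide each channel's count rate by its brightness per molecule, obtained from correlation spectroscopy, and divide the eGFP number by 0.8 for dark copies. That counts receptors, and dye over receptors gives the labeled fraction.

Expect about a fifth, far below solution predictions. After a fast minute or two, the reaction merely creeps. Warming or waiting adds little, and raising the dose risks the cells for a shrinking gain. Findings differ between labs, so test this on your receptor.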